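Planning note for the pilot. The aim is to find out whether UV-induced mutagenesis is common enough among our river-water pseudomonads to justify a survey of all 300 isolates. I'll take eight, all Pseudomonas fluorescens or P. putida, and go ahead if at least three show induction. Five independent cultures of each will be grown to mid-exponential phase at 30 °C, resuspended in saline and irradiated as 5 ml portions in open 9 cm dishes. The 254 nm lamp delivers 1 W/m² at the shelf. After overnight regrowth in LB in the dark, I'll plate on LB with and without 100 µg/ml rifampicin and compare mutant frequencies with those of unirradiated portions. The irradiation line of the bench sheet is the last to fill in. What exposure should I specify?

At 1 W/m², each second delivers 1 J/m², so it is tempting to borrow a typical E. coli dose and write down thirty or sixty seconds. But our colonies come only from cells that acquired a mutation, survived and regrew. Too little UV gives no increase, and so can too much, because almost no mutants survive. Overnight regrowth hides the difference, since both cultures may be turbid by morning.

Could that matter here? Pseudomonads are often quite UV sensitive, and wild isolates can differ widely. Assume a portion holds 500 million cells and one survivor in a million becomes resistant. At 10% survival we carry about fifty mutants forward, but at 0.01% we usually carry none. We don't know where these eight fall, and a few false negatives could cancel the survey under our rule of three positives.

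The other worries look smaller. Five millilitres in a 9 cm dish is under a millimetre deep, saline absorbs little UV, and the lids are off, so shielding should be modest. Dark regrowth limits photoreactivation and lets resistance be expressed. Spontaneous jackpots could mimic induction, but five independent cultures with their own unirradiated portions should expose them.

So I am confident that we cannot justify a single exposure from the lamp output alone, and a short survival test will supply what is missing. Let's expose each isolate for 0, 5, 10, 20, 40 and 80 seconds under the planned conditions, plate dilutions immediately and incubate in the dark, extending the range if needed. On the bench sheet, write: "Irradiate for the time that gives this isolate about 10% survival, and plate a viable count before regrowth." That count tells us whether a negative culture received a fair test.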